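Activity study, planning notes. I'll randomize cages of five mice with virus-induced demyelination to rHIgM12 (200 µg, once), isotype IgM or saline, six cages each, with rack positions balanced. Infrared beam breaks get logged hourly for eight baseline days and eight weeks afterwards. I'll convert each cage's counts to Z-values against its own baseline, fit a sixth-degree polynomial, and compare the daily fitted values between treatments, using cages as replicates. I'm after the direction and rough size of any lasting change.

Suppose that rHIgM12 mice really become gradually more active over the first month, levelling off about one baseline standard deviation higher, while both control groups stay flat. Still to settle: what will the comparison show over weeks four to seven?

Movement first becomes beam breaks, which omit stationary activity and pool five mice. Those losses apply to every group, and the cage is correctly treated as the replicate. Standardization then removes each cage's starting level and rescales its counts. Because only baseline data set the mean and standard deviation, a later rise survives intact. Error in those baseline estimates adds scatter between cages, but favours no treatment.

The polynomial next keeps slow changes and leaves circadian cycles and most noise in the residuals. Could it invent or erase a trend? A sixth-degree curve can ripple along a plateau and swing at its ends, but the distortion would need to approach one standard deviation to change this answer. Seven coefficients are fitted to roughly 1,500 hourly readings, the rise is gradual, and weeks four to seven stop a week short of the endpoint. Distortion there should be roughly a tenth or two of a standard deviation at most. Flat controls will yield nearly flat fits, whose chance wiggles partly average out across cages.

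The comparison should therefore show rHIgM12 cages about one baseline standard deviation above both control groups, perhaps slightly less early in week four, with isotype and saline near zero. The analysis recovers both the direction and the rough size.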